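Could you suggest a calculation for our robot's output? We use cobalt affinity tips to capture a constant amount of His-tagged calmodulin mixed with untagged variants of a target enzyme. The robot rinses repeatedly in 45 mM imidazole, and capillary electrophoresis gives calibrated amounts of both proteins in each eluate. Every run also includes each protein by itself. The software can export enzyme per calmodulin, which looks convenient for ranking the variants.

Export the separate amounts and rank variants by enzyme recovered at your fixed calmodulin input. Subtract each variant's enzyme-only background, then divide by the equivalent wild-type value at the same dose.

In tips, as on loose beads, imidazole can strip tagged protein, and a bound partner may reduce that loss. Good binders would then get larger denominators, so the software's ratio would shrink the differences between variants.

Chart calmodulin recovery beside the ranking. Use the ratio only if independent runs show that recovery stays at the calmodulin-only level whichever enzyme is added.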